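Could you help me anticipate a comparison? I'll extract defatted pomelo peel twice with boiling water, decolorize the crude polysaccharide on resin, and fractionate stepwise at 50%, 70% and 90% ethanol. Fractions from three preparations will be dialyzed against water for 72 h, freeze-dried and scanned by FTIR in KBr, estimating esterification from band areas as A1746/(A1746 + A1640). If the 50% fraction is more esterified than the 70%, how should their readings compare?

The band near 1746 cm⁻¹ comes mainly from ester carbonyls and the one near 1640 from carboxylate, so esterification raises your ratio. Without a standard curve, the ratio needn't equal the true esterified proportion, because the two groups absorb with different strengths. That distorts both fractions along the same rising curve, however, so it changes the size of the gap while preserving the order.

Protonated carboxyl groups also absorb near 1740 and would count as ester. To reverse the order, the 70% fraction would need to be substantially more protonated, which is unlikely with a shared extract, no acid extraction and identical dialysis.

Residual water and protein add absorbance near 1640, which matters most where uronic acid is scarce. That is more likely in the 70% fraction, since pectin-rich material tends to precipitate first, so this would probably widen the gap. Keeping the samples and KBr dry will limit the water contribution.

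The 50% fraction should therefore give the higher reading, with a larger 1746 band relative to its 1640 band. Report the values as FTIR estimates, and calibrate against pectins of known esterification if you need absolute percentages.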